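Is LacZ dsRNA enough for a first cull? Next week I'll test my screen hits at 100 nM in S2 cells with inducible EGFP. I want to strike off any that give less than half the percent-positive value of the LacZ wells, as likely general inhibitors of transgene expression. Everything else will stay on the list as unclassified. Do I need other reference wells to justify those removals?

No, LacZ is enough for this decision. Non-targeting dsRNA can pull EGFP down in fly cells, and that causes trouble when someone declares a hit harmless to expression because it equals the control. You are leaving those hits unclassified and acting only on ones far beneath it.

Consider what a low control would do. A hit under half of a depressed LacZ value is even further under the higher, unbiased value. It fails against either baseline, so correcting the reference would not rescue anything you remove.

Put replicate LacZ wells on each plate, and give them the same dose and induction as the hits. Apply a common EGFP gate, average the replicates, and divide each hit's percent positive by its plate's LacZ mean. Repeat any with too few cells or with replicates on both sides of your cutoff. Then strike off the hits that are consistently below 0.5.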